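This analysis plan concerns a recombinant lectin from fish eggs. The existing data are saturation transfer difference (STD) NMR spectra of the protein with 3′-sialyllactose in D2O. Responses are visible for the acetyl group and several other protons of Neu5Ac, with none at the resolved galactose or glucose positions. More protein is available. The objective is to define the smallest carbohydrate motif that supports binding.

An STD signal indicates proximity between protein protons and nonexchangeable ligand protons, within about 5 Å, and its absence does not establish that a residue is dispensable. Galactose can make necessary contacts through O4 and C6 while H1 and the linkage proton H3 remain silent. Its hydroxyl hydrogen bonds are not directly observed, and the protons near those contacts fall in a crowded region. The motif will therefore be assigned by comparing ligands.

**Samples.** We will test 3′-sialyllactose, 6′-sialyllactose and 2-O-methyl-α-Neu5Ac at 2 mM in the same buffer, using 25 µM lectin, 2 s saturation and 287 K.

**Quantification.** Off-resonance and on-resonance intensities will give STD = (Ioff − Ion)/Ioff for each resolved proton. Overlapped positions will be listed as undetermined.

**Internal control.** A further sample will contain both isomers, identified by their Neu5Ac equatorial H3 shifts, with the parent as positive control. An isomer will be scored negative only if it is also silent alone, since competition can mask it.

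**Primary analysis.** The three outcomes will be interpreted jointly.

- Binding of all three will mean that Neu5Ac suffices, without implying equal affinities.
- Binding of the parent only will indicate that galactose and its linkage probably matter.
- Failure of the isomer only will suggest steric interference.
- Failure of the glycoside only will suggest additional contacts compatible with both linkages.

**Confirmation.** Competition or affinity measurements will check the assignment and address tight, slowly dissociating ligands that STD can miss. If a folded mutant with a blocked site is available, loss of its signals will support specificity.

**Reporting.** Negatives will read "no detectable binding at 2 mM", because a modest loss of contacts can push weak binding below detection. Evidence for silent but required residues is limited, so no outcome is presumed.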